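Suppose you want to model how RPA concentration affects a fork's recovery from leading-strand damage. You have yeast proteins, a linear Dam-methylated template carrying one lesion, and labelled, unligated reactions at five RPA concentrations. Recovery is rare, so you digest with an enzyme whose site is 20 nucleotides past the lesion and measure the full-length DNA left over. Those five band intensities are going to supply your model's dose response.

Before you fit anything, ask what is in that band. You hoped for daughters whose single-stranded gap protected the site. But lagging-strand daughters can withstand that cut too, and if RPA changes their survival, you will be modelling contamination. Would cleavage a kilobase downstream reassure you? It shouldn't, because both kinds of daughter are double-stranded there.

What helps is that re-priming gaps can run past 85 nucleotides. So build in three different sites, spaced from about 20 to 85. Cut near the origin, purify full-length molecules, and treat portions with DpnI and successively one, two and three enzymes. Now run a native gel and a denaturing second dimension. Real restart gives you two strands, one reaching the lesion and one covering the remaining distance minus the gap. Contaminants give you Okazaki fragments.

Take the smallest window that eliminates those fragments and preserves both strands. Check it at every concentration, because the distances are only qualitative guidance from one system. Confirm dependence on damage and origin firing. Then model the restart strand's signal, remembering that it is a minimum and that shorter gaps would also lower it.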